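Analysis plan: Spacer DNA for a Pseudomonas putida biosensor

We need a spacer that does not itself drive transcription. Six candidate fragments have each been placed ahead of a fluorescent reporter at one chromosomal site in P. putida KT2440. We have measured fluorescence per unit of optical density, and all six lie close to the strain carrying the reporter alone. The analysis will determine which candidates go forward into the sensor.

All six candidates will initially be classed as unresolved. A spacer could block incoming transcription while supplying some of its own, thereby matching the reporter-only strain at any level of replication.

Each spacer will therefore receive its own baseline construct, since background shifts can differ in size and direction. We will locate candidate sigma-70 −10 elements on both strands, using mapped starts where available, and change each −11 adenine to thymine. Length, junctions and regulator sites will be preserved. Where several elements face the reporter, we will build single mutants and a combined mutant, with only the latter serving as baseline.

Intact, mutant and reporter-only strains will be grown together as independent cultures in the same medium. The primary outcome is the intact mean minus the fully inactivated mean, with standard error √(SE₁² + SE₂²).

A reproducibly positive difference will disqualify a spacer, even one reading below the reporter-only strain, and we will seek confirmation by in vitro transcription. The others will advance as "no activity detected from the tested elements under these conditions," because unrecognized promoters remain possible.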